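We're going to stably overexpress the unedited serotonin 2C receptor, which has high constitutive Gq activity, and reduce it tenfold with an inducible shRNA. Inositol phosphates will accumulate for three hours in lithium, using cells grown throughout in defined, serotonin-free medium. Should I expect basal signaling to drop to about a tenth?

Serotonin carried over from serum is the familiar worry, and your medium removes it. However, your forecast assumes that a pathway's output tracks the amount of an abundant component. Wherever a small amount does most of the job, the first large losses cost little. Bloodstream trypanosomes, for example, can grow normally after losing most of the enzyme that keeps their mitochondria charged.

Your overexpressed receptor may be similarly in surplus, in which case you would get more signal than predicted and might wrongly call the remainder receptor-independent.

US28, another constitutive Gq-coupled receptor, behaves this way without any ligand, probably by nearly saturating its pathway. A tenfold reduction leaves about half its signal, and it can signal below a blot's detection limit. For your receptor this is only a suspicion. Titrate the shRNA induction, measure protein and signaling together, and subtract background from receptor-negative cells. A reserve should show as a curve bowing above the proportional line.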